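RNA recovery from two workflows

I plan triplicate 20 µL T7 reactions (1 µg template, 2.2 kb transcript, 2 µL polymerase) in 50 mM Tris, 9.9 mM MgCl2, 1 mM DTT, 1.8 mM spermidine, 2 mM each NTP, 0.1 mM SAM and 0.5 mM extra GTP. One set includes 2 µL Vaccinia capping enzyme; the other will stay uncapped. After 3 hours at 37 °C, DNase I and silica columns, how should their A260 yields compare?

I'll start with the ceiling. Each reaction holds 40 nmol of each NTP, plus 10 nmol of extra GTP, enough for roughly 50 µg of RNA, or 70 pmol of transcript. Magnesium slightly exceeds the 8.5 mM total nucleotide, so transcription should work in both sets.

Could capping starve the polymerase? One GTP per transcript consumes about 0.07 nmol out of 50, and the 2 nmol of SAM is nearly thirtyfold in excess. The enzyme acts on the emerged 5′ end, so I see little reason for it to obstruct elongation. Its triphosphatase can also hydrolyse free NTPs, but it would have to destroy roughly 10 nmol of a limiting nucleotide before the polymerase used it to cost a quarter of the yield. That depends on enzyme concentration, but with most synthesis happening early, I expect a modest loss at most.

The columns should remove most free nucleotide and SAM, and one cap adds negligible absorbance to 2,200 bases. I would use columns rated for at least 50 µg so that saturation cannot hide a difference.

I expect similar A260 yields, probably a few tens of micrograms each, with the capped set perhaps slightly lower.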